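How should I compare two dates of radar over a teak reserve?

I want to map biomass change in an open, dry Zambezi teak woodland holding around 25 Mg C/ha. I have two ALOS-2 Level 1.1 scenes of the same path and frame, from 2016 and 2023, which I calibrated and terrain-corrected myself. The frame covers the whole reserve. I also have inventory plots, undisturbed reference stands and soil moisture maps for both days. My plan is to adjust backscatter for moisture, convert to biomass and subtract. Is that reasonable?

Best answer: Regressing out soil moisture is the standard approach, and its weakness is that it can leave stripes in ready-made annual mosaics. Those products join paths from different days, and the provider's adjustments probably obscure some of the link with moisture. With them, you would compare many early and late years and downweight the path combinations that stand out locally.

You, however, calibrated individual scenes of a single frame. There are no joins, and nobody has altered their brightness to match neighbouring paths. Go ahead with your plan.

In the undisturbed stands, regress the backscatter difference between dates on the soil moisture difference. Let the slope vary with woody cover, because sparse canopies expose more ground. Remove the predicted moisture contribution from the later scene, apply your plot calibration to both, and divide the biomass difference by the elapsed years.

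Keep a few reference stands out of the fit and confirm that their change is close to zero. Carry both the moisture regression error and the biomass calibration error into your final interval.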